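After a spin at 16,000 g, brain extract from mice with diffuse plaques can contain more amyloid aggregates than extracts from dense-plaque models. After 100,000 g it can contain the least, probably because suspended plaque fragments have been pelleted. More generally, when a target takes different physical forms in different groups, one preparation can remove unequal shares of it.

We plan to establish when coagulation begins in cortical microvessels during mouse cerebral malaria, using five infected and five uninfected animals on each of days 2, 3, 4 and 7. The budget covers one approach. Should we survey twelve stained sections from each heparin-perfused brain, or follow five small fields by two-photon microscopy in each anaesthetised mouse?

The first option covers more tissue, but it separates before it measures, so ask whether the target changes form between groups.

- The mouse models correspond to the sampling days.
- The hard spin corresponds to perfusion.
- The lost fragments correspond to early coagula, which are mobile and transient.
- The aggregates still in solution correspond to later, lodged thrombi.

Perfusion would probably take the largest share from the earliest days, making clotting seem to start late.

Take the second option, since dating onset calls for vessels that have not been flushed. Withhold heparin and inject 100 µL of fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours ahead. Thin the skull with pauses and irrigation, then record 15–45-minute series. Tally moving coagula and stationary occlusions separately, and report the first day on which each exceeds controls in superficial cortex.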